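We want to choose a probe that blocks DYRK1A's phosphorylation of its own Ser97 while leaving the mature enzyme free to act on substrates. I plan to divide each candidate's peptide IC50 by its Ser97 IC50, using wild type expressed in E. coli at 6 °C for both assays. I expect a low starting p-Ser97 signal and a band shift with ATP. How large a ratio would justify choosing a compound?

The detail that matters is wild type in your Ser97 assay. Cold expression will give you the low background, and ATP will shift the band, but the protein gains essentially no Ser97 phosphate. That step happens during folding, and phosphatase-treated mature kinase cannot supply it either. Your ratio would have no meaningful denominator.

Keep the cold expression and switch to Y319E, which does gain p-Ser97. Pre-incubate with compound, then give it 100 µM ATP for two hours at 37 °C. Blot for p-Ser97, phosphotyrosine and total kinase, and fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP). Run the peptide assay on the mutant too.

A conventional inhibitor can block all three reactions. A folding-selective one can spare tyrosine and leave peptide phosphorylation untouched at over 100 times its serine IC50. The assays differ in detection, substrate and pre-incubation, so small ratios say little, but format is unlikely to explain a gap that large.

Choose a compound with that wide separation, and confirm it by dosing cells before inducing wild type.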